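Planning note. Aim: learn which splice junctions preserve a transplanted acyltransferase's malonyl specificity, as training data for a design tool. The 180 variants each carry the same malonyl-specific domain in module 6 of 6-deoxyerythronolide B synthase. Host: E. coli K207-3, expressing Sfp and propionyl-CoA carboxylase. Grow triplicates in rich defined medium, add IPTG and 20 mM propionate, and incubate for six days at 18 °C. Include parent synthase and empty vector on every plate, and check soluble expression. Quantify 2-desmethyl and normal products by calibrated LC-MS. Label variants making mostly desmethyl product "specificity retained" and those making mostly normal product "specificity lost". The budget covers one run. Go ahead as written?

The labels are meant to describe the acyltransferase, so I need to know what else sets the product ratio. Propionate enters the cell and becomes propionyl-CoA, which supplies the starter and is carboxylated to methylmalonyl-CoA. This host is engineered to make that extender abundantly, and 20 mM propionate drives it hard. Malonyl-CoA comes from native acetyl-CoA carboxylase, is tightly regulated, and is drained into fatty acids. Nothing in the plan boosts it.

Module 6 therefore chooses between pools that are probably very unequal. To a first approximation, the desmethyl-to-normal ratio is its intrinsic preference multiplied by the malonyl-to-methylmalonyl supply ratio. For illustration, a domain retaining a tenfold malonyl preference, facing a thirtyfold excess of methylmalonyl-CoA, would give 75% normal product and be labelled "specificity lost". I don't know the actual excess, and it may shift over six days, but a 50% cutoff assumes roughly balanced supply. Subsequent condensation, reduction and release could further favour the natural methylated intermediate.

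Would the controls catch this? Calibration handles unequal ionisation, empty vector handles background, and soluble expression identifies gross folding failures. The parent shows that the pathway works, but makes normal product under almost any pool ratio. Triplicates would simply reproduce the bias. Shared pools might preserve the ranking of variants, yet binary labels throw that ranking away, and strictly malonyl-specific variants could be starved into looking inactive.

I can't remove propionate, since the upstream modules need methylmalonyl-CoA. I can lower it, though, and choose the level using a few cultures before committing the library.

As written, there is a substantial risk of spending the only run teaching the tool a host supply bias. I'd first do a small propionate titration, measuring both CoA pools during production, and choose the most balanced condition that still gives quantifiable product. Then I'd run the 180 variants and train on continuous product ratios referenced to those pools, in place of the majority-product labels.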